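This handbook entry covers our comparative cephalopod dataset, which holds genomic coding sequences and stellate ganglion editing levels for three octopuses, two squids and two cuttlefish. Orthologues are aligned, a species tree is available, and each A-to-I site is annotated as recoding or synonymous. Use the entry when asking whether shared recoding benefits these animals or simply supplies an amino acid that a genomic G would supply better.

1. Keep sites that restore ancestral amino acids. Adaptation and compensation both predict them, so discarding them settles nothing.

2. For each ancestor-to-descendant path, call ancestral editing from two other species, at least one descended from that ancestor, and average their levels. Omit the tested species from conservation filters too, or its substitutions get hidden.

3. Count recoding and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw).

4. Suppose editability is worthless. If weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw prefer A. The rest prefer G.

5. Measure background nonsynonymous and synonymous A-to-G rates (RN, RS) at ancestral adenosines retained in two other species. Expect at least NA × RN + (N − NA) × RS substitutions, because a favoured G fixes at least neutrally.

6. Simulate rate and count uncertainty. P is the fraction of totals at or below yours. A deficit supports adaptation collectively.

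7. Vary species and the ancestral editing rule separately, because labs' results conflict.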